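Skimming a gene list from fly embryo cells sorted on the breathless reporter, I would have called them all airway genes. But this standard airway label also marks other tissues. The eye passes over them, while the sorter takes them all. So a label's good name can conceal other populations, whose genes get credited to the target.

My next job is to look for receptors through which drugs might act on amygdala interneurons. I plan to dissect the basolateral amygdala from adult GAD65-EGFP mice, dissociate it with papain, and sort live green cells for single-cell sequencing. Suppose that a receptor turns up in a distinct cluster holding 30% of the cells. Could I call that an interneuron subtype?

My sorter is no more discerning than the fly lab's, and my confidence in EGFP comes from cortex. If another class glows here, it would form just such a cluster, and I could nominate a drug target on the wrong neurons.

In fact, around a third of this line's green cells in the basolateral amygdala appear to be principal neurons, although that estimate rests on one antibody. Cleaner sorting won't remove cells that are themselves fluorescent. I'll measure the CaMKII-positive share of green cells in sections from several mice, then classify each sequenced cell by Slc17a7 versus Gad1, Gad2 and Slc32a1. I'll compare the two excitatory fractions, allowing for shifts during dissociation, and call the cluster an interneuron subtype only if its own transcripts are inhibitory.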